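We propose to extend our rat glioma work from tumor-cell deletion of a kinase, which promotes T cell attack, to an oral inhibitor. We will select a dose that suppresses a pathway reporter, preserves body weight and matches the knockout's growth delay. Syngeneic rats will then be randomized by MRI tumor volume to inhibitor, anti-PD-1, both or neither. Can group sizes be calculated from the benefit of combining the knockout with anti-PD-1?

Uneven starting burden would be the usual objection, but randomizing by volume answers it.

My concern is that the effect size is borrowed from an intervention that leaves the host untouched. Anything given systemically also acts on the responding immune system, and may slow a tumor while weakening that response. If this inhibitor reduces the T cells on which anti-PD-1 acts, your calculation will overstate the benefit, and a failed combination could discredit a good target.

There is a precedent in mouse lung cancer. Acriflavine can match Ago2 deletion on growth and pass reporter and weight checks, yet halve the leukocytes that deletion triples. Unlike deletion, it can work without adaptive immunity. The reason is unsettled and reports from other labs are mixed, so for your rats this is only a suspicion.

Please schedule a pilot before fixing numbers. Run inhibitor against vehicle, and knockout against wild type, in normal and Rag2-deficient rats, and test the intervention-by-host interaction on log volumes. Count CD45+ cells and their subsets per milligram near day five and again later. Borrow the knockout's effect size only if the drug shares its immune dependence and moves infiltration the same way. Otherwise, evaluate another compound before starting the combination.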